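It is easy to read "no aggregates detected" as "none can form" when lysine-free GFP is stalled on yeast ribosomes. The lysines are removed to spare the protein from disposal, but the altered protein is also scarce, perhaps because it folds badly. The modification may undermine its own readout.

A failed rescue can deceive as well. One stretch of a bacterial small RNA may contact a messenger twice. Mutating it destroys both contacts, so restoring one can leave regulation broken despite real pairing. Both designs count one casualty where there may be two.

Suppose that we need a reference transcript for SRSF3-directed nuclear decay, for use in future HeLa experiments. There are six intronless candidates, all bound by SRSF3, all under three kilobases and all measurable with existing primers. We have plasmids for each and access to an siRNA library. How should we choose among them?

Ranking candidates by their response to a removal works only if we know everything that was removed. Here the uncounted casualty would be the exosome adaptor NEXT, whose subunits RBM7, ZCCHC8 and MTR4 fall when SRSF3 is knocked down in HeLa. The cases above conceal real effects, but this one can inflate them: our best responder might simply be the most NEXT-sensitive. As with the twice-bound messenger, a partial repair settles little, since extra MTR4 does not bring back the other two.

1. Blot every knockdown and control for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and a loading control, alongside diluted control lysate.
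2. Measure a promoter upstream transcript in nuclear RNA. If it rises with the candidates, suspect broadly weakened decay.
3. Wherever NEXT falls, record the response as possibly indirect, regardless of binding.
4. Mutate each promising candidate's SRSF3 sites and follow nuclear and cytoplasmic RNA in undepleted cells. Prefer a candidate whose decay slows in this test.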